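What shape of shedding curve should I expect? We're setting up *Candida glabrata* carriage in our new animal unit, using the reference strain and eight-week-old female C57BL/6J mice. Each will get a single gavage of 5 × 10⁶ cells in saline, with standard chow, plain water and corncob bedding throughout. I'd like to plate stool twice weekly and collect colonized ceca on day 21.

You are relying on one introduction to establish a population in an undisturbed community. In that position, arrivals can show up for a while simply because they are passing through, and any that settle may be few. Early abundance therefore promises little about the end point.

With the gut bacteria intact, your first stools may look encouraging and still leave you without colonized ceca. After your dose, the yeast can be mostly gone by day 14. Twenty times as much can give three weeks of carriage, at roughly 10³ CFU/g in the cecum, but the evidence is from one facility. Other labs can lose even that dose in 2–6 days, and the cause of the disagreement is untested.

I would raise the dose to 10⁸, keep the plain water, and try a few cages before committing the cohort. House saline controls separately. Include undiluted homogenate: 0.1 mL from 50 mg in 1 mL detects down to 200 CFU/g. Be ready for clearance, and go ahead only if the early fall gives way to a plateau, with most mice positive on day 21 and the controls negative.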